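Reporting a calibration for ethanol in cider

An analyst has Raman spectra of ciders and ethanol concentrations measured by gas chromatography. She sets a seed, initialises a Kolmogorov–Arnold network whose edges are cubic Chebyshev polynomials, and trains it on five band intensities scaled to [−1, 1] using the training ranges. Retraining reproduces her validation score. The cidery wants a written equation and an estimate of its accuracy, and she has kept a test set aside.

She can write out the trained polynomials with their full-precision coefficients, confirm that the expression matches the network's predictions, and score it once on the test ciders. The scaling belongs with the equation, with out-of-range inputs clipped and flagged.

A repeatable score would be insufficient if she had trained B-splines and asked pykan to replace them with elementary functions, because that replacement can turn out differently even under one seed. Her edges, however, are polynomials from the start. Writing them down involves no further fitting, so repeated extractions are unnecessary.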